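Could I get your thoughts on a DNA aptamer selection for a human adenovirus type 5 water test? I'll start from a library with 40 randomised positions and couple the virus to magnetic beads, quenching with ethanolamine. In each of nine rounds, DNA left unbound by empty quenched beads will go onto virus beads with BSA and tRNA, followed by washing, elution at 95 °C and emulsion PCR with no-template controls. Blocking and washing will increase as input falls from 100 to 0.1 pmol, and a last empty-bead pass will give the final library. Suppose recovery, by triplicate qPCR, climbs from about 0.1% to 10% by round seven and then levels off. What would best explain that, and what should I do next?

A roughly hundredfold rise in recovery despite tougher blocking and washing most naturally means that virus-binding sequences have become enriched. The plateau suggests that the pool has largely converged under these conditions. Levelling off near 10% is reasonable, since some molecules misfold and some bound ones are lost during washing. Clean no-template controls would argue against reagent contamination contributing to the signal.

Could the pool be recognising the beads themselves? For that to explain the rise, bead binders would have to escape the empty quenched beads in every round, then stick to the same surface on the virus beads firmly enough to survive increasing washes. Those requirements work against each other. Strong bead binders are removed beforehand, weak ones wash away, and BSA and tRNA compete for nonspecific sites. Even incomplete subtraction compounds over nine rounds, and your final pass adds another. Some bead binders may persist, but they are unlikely to account for this curve.

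Enrichment of virus binders is therefore the best explanation, and further rounds would probably add more PCR bias than affinity. Sequence the final library alongside a few earlier rounds, group the reads into families, and synthesise about ten candidates from those that expanded most. Measure their binding curves against adenovirus 5, with the usual scrambled-sequence and empty-bead controls. Then take the best into specificity tests against other waterborne viruses and detection trials in spiked water.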